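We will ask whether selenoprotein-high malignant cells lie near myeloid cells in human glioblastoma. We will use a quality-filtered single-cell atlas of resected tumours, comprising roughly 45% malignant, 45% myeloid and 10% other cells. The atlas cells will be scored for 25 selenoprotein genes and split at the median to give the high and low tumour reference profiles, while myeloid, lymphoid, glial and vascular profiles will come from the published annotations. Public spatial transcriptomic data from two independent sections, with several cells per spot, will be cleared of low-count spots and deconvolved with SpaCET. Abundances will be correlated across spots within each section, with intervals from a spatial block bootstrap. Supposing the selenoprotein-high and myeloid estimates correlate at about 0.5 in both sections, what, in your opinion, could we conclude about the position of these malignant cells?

Let's follow what goes into each reference profile. The median split looks like bookkeeping, but as written we apply it to the whole atlas, of which only 45% is malignant. The score therefore sorts cell types as well as tumour states. Macrophages and microglia express selenoprotein genes such as SELENOP and GPX1 strongly, so our high half will probably be rich in myeloid cells. Even with no enrichment, it would be about 45% myeloid.

When we average that half and label it tumour, the profile carries those cells' whole transcriptomes, including C1QA, CD74 and TYROBP. We then give SpaCET that profile alongside a myeloid profile built from many of the same cells. In a macrophage-rich spot, myeloid RNA can be assigned to both, so both estimates rise together without any selenoprotein-high malignant cell being present. Similar profiles can also trade off in the fit, so we can't predict the exact coefficient, but this much overlap could readily produce 0.5. The second section inherits the same reference, and the block bootstrap only tells us how precisely we have measured the biased quantity.

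Deconvolution also makes the fractions sum to one, so tumour and myeloid estimates can rise together simply because both are scarcer in adjacent brain. That matters if our sections cross the tumour margin, but it is secondary to the mixed reference.

We could therefore conclude nothing yet about where these malignant cells lie, since the likeliest reading is myeloid signal correlating with itself. We should first select malignant cells using annotation and copy number, remove myeloid doublets, and split only those cells. After checking that neither tumour profile carries myeloid markers, we can test simulated spots with no built-in association, then ask whether the high share of the malignant fraction tracks myeloid abundance. If it does, we have evidence of shared neighbourhoods at spot scale, which multiplexed staining could confirm.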